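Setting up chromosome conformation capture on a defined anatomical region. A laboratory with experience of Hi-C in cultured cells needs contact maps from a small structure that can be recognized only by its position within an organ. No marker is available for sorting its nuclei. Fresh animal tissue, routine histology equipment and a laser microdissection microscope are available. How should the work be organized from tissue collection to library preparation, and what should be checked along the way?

I would perform digestion and ligation in intact sections, then microdissect, so the anatomy stays recognizable until the contacts are captured.

Fix thin slabs promptly in about 2% formaldehyde, quench with glycine, cryoprotect and freeze. Cut 8 to 10 µm sections onto coated membrane slides, keeping neighbors as stained references. Thicker sections can digest poorly with MboI, probably because it penetrates slowly. Permeabilize, digest, fill in with biotin and ligate in a sealed chamber. Stain lightly, dry and capture the region, photographing before and after. Then reverse crosslinks with proteinase K, purify, shear and prepare a low-input library on streptavidin beads.

Pilot on spare sections alongside cultured cells. The thickness limit may vary with tissue and enzyme, so try a few thicknesses with your own restriction enzyme. Check section adhesion, fragment sizes after digestion and ligation, and DNA yield before pulldown, pooling sections toward 50 to 100 ng per animal where possible. Sequence shallowly to assess duplicates and long-range cis contacts before scaling up.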